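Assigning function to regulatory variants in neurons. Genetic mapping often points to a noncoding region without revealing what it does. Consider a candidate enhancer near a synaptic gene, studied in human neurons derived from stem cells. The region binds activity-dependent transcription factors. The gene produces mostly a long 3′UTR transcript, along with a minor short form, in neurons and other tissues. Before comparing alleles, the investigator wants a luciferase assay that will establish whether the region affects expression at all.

Build the reporter with two alternative endings, the standard SV40 polyadenylation site (PAS) and the gene's own proximal PAS. Light output requires that RNA be both transcribed and processed. Because the SV40 PAS processes nearly everything that reaches it, an enhancer that improves cleavage at a weak site can appear inert in a standard vector, even when its effect is severalfold.

Identify the proximal PAS from annotation or 3′ end sequencing. Suspect weakness when the short form accounts for less than about 30% of transcripts in most cell types. Clone approximately 100 base pairs, covering the processing signals on both sides, and leave none of the SV40 PAS behind. An entire UTR would confound processing with stability. All four constructs carry the native promoter.

| Ending | Without enhancer | With enhancer |
|---|---|---|
| SV40 PAS | A | B |
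| Proximal PAS | C | D |

Introduce equimolar quantities and normalize to a cotransfected control. Transcriptional enhancement is estimated by B/A, and the change in processing by (D/B)/(C/A). Always give D/C as well, since the processing ratio can climb merely because B declines.

An apparent processing gain needs confirmation in RNA. Transfect linearized constructs, remove DNA from the extracted RNA with DNase, and reverse transcribe using random primers. Quantify read-through as downstream qPCR signal over luciferase signal. Better cleavage lowers this value in D relative to C. Decay after actinomycin D and start sites mapped by 5′ RACE should be unaffected.

Finally, disrupt the chromosomal enhancer and measure both total mRNA and the long-to-total ratio, in quiet and depolarized neurons. An isoform switch may emerge only upon stimulation and need not alter protein abundance.

This behavior is documented for only a few enhancers and cannot be assumed in neurons. Equally, a negative obtained with SV40 alone speaks only to transcription and leaves processing an open question.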